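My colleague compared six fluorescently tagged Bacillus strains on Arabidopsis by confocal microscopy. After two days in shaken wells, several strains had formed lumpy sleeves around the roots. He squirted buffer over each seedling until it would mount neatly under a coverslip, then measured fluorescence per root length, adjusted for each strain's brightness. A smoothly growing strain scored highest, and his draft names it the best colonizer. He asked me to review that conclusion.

The conclusion is premature, because the microscope sees only what reaches the slide. Those sleeves were probably biofilm, and squirting them away would selectively dim the aggregating strains. He should use two slow dips throughout and photograph roots in the well and after rinsing. He should also move colonized, dipped seedlings into fresh medium with sterile partners, shake gently for 48 hours, and measure the partners' fluorescence. If the sleeves visibly shed and the order changes, he should report the direct signals as lower bounds and rely more on partner colonization.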